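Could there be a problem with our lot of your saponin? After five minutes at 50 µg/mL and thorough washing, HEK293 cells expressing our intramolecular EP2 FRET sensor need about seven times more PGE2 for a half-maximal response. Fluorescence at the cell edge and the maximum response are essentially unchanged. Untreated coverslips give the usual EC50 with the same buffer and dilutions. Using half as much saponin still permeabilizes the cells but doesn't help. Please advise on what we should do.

Your saponin is probably fine. Prostanoid receptors such as EP2 can lose affinity when the membrane is disrupted, even without detergent. A sevenfold shift with the maximum and edge fluorescence preserved fits that, so a new lot is unlikely to help. The mechanism is unknown and the effect may not hold in every system, so check it in yours.

Start by permeabilizing by freeze-thaw or with alpha-toxin for comparison, since saponin also binds cholesterol, which could affect EP2 even at half the dose. If the shift persists, saponin is cleared. Normal potency after freeze-thaw implicates the detergent, while rescue only with alpha-toxin, which retains proteins, suggests protein washout. Faster PGE2 dissociation than in intact cells would support lower affinity.

To test for washout of a cytosolic factor, try adding back concentrated cytosol, with buffer alone as the control.

Sodium can affect agonist binding, but changing the buffer is unlikely to restore potency. To rule it out, try about 130 mM potassium gluconate, 10 mM KCl, 2 mM MgCl2, 1 mM EGTA and 10 mM HEPES, pH 7.2. Lost membrane potential is a poor explanation, since depolarization tends to raise prostanoid affinity.

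If nothing restores potency, use permeabilized controls as your baseline, extend the PGE2 range tenfold and confirm a plateau before normalizing.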